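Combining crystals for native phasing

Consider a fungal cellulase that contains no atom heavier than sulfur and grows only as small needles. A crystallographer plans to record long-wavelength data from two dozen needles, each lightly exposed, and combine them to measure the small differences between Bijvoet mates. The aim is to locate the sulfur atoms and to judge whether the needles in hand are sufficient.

Make that judgment after merging all the unmerged data, however weak each set, with phenix.scale_and_merge. A routine merge can hide signal that was measured. In lightly damaged Ric-8A crystals, largely default AIMLESS yields hardly any true sulfur sites, while Phenix yields around nine-tenths. For other proteins, including this cellulase, the benefit is unproven, and Phenix is simply the first thing to try. Check the half-set anomalous correlation, search with SHELXC/D, and verify the sites by density modification. Reject needles or collect more only after examining this merge.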